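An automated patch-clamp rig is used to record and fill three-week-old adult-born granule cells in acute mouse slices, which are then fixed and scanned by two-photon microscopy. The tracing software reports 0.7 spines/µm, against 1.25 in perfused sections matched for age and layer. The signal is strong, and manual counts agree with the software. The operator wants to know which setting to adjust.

Young granule cells filled in living slices can show roughly 45% lower spine density than perfusion-fixed cells despite intense labeling. Spine gains in sliced CA1 do not predict their behavior. Here, 1.25 × 0.56 gives 0.7, so suspect the preparation before changing laser power or thresholds. Because support for that factor is slim, measure your own as mean filled density over mean perfused density. Give every treatment a control prepared the same way, and compare across preparations using treated-to-control ratios, since the drop appears roughly proportional.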